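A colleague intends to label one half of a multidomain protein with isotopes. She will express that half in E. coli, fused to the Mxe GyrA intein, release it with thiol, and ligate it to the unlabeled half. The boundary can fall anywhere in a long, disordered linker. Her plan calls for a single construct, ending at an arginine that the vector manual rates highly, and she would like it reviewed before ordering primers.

Most people would start from the manual too, but Arg, Lys and Gln junctions often lose about half their fusion to cleavage before harvest. Gly, though poorly rated, gives plenty of fragment. This is established for flexible linkers in just one protein, may depend on site more than residue, and varies between labs, so she should test her own. I recommend expressing several junctions without isotope, comparing Gly with the native residue, and checking intact fusion by gel. She should then ligate, assay, and label whichever delivers the most functional product per liter.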